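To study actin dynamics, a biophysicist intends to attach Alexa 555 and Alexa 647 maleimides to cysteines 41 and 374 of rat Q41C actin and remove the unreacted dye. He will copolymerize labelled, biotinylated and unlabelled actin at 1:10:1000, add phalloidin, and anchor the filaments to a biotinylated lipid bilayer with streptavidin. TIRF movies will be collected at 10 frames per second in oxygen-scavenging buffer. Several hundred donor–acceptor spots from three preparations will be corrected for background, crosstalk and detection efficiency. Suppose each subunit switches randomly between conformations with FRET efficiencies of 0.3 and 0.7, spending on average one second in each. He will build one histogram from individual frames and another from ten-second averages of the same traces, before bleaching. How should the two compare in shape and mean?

I'll check first whether a spot is one molecule. With about 370 subunits per micrometre and one per thousand labelled, I get one labelled actin every 2.7 μm. Roughly 15–20% could have another within optical resolution, but only about 0.5% will have one close enough for FRET. Transfer between subunits is therefore negligible, and requiring single-step bleaching of each dye removes most optical overlaps.

Next I'll compare timescales. A 0.1-second frame is a tenth of the mean dwell, so only about 10% of frames contain a switch. Ten seconds contains about ten switches. The correlation time is 0.5 seconds, giving roughly ten independent looks per average and shrinking the standard deviation from 0.2 to about 0.06. Bleaching will reduce the number of complete windows, but shouldn't bias them appreciably unless it is fast and strongly state-dependent.

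I expect the frame histogram to show two peaks of about equal area at 0.3 and 0.7, broadened by photon noise and joined by a shallow bridge. The ten-second averages should form one peak at 0.5, with a standard deviation of roughly 0.06. Both means should be 0.5, and the single peak reflects time averaging rather than a third conformation.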